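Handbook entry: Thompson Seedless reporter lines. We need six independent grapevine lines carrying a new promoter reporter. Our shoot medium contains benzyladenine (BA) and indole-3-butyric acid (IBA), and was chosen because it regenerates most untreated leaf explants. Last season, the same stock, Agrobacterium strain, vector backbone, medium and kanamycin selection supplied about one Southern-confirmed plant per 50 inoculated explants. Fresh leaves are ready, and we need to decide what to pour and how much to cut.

1. Pour the usual BA and IBA medium. A recipe chosen on untreated leaves can leave infected cells under selection stuck as callus, which calls for comparing different auxins at finely spaced doses on inoculated tissue. Last season's confirmed plants show that this recipe already works for this stock, so that screen is unnecessary.
2. Cut about 600 explants. At roughly 2%, you can expect a dozen plants, whereas 300 explants would give six only on average and would often leave you short.
3. Inoculate in several batches under last season's conditions, so that one bad day cannot sink the project.
4. Wash with timentin after co-cultivation, and transfer to fresh selective medium every two weeks to keep the antibiotics effective. Include uninoculated explants to check that kanamycin still suppresses ordinary shoots.
5. Elongate and root as usual, recording each shoot's source explant so that sister shoots are not counted as separate lines.
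6. Confirm plants by transgene PCR, a negative vir PCR and Southern blotting, because lingering bacteria can also give a transgene band.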